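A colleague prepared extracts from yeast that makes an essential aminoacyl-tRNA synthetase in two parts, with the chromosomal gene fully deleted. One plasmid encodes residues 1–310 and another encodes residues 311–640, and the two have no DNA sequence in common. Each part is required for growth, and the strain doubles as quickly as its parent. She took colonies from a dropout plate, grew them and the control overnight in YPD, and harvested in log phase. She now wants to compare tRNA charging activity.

The first fragment ends at residue 310 and the second starts at 311, with no sequence shared between the plasmids. That is the detail to look for whenever a strain lives on a divided essential gene.

Trouble arises when both constructs contain the same stretch of coding DNA. Recombination there can reassemble the gene, making one plasmid expendable. If the split also slows growth, repaired cells gain ground in rich medium and make the protein appear healthier than it is. Such strains need selection for both markers at every stage, together with a blot for full-length protein.

Her plasmids offer no common segment through which that reassembly could happen. The normal doubling time also means that an intact gene would bring little advantage. A cell that loses either plasmid loses a necessary part of the enzyme and stops growing, so viability does keep both in the culture.

The YPD overnight was reasonable, and there is no reason to regrow the cells. She should run the charging assays as planned, normalise to the amount of extract protein, and compare with the control grown alongside.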